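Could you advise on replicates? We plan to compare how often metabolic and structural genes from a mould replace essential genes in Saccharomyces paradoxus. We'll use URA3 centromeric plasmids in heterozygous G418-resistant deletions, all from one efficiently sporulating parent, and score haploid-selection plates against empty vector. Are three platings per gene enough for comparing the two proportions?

Differences in strain background would be the standard objection, but your single parent answers it.

I'd look at how each gene gets classed, which is by whether its colonies outnumber a background. If weak growth is consistently hard to see, repetition reproduces the error. Both proportions could come out low, and a class rich in partial rescuers could falsely appear to have fewer working genes.

In S. cerevisiae, Magic Marker plates can fail to show about a third of true complementation, even by native genes, probably in part because background masks weak rescue. Labs disagree about this, and your species may differ, so test it directly.

Put the effort of the extra platings into dissecting every negative or ambiguous construct with vector and native controls, budgeting for at least half the genes. Use nonselective medium, wait a week, and go beyond twenty tetrads if needed to reach about fifteen wild-type spores holding the plasmid. Small or third survivors count when they recur, carry G418 resistance, grow without uracil and fail on 5-FOA. Add those rescues to your confirmed plating positives before calculating either proportion.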